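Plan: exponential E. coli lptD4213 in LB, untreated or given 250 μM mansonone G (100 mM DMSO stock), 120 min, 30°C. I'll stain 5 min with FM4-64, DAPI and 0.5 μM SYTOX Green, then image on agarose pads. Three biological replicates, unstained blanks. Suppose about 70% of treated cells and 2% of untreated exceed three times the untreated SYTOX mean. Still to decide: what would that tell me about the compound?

Your treated cells receive solvent as well as compound, so I first checked the dilution. Going from 100 mM to 250 μM leaves 0.25% DMSO. The lptD4213 allele makes the outer membrane leaky, but SYTOX Green must also cross the inner membrane to reach DNA, and damaging that would take roughly tens of times more DMSO. Adding 0.25% to your untreated culture is tidy practice, but solvent is not a credible cause of a rise from 2% to 70%.

The more relevant limit is timing. Two hours covers a few generations at 30°C, long enough for cells injured in another way to lose membrane integrity afterwards. Mansonone G is a quinone, so redox or thiol damage is a reasonable alternative to direct action on the bilayer. That would leave the permeabilization real while changing its explanation. Your FM4-64 and DAPI images will help, since bulges, filaments or altered nucleoids could point to an earlier lesion.

You could conclude that 250 μM mansonone G compromises the cytoplasmic membrane in most lptD4213 cells within two hours. That is consistent with membrane-permeabilizing antibacterial activity, though it does not establish the membrane as the primary target or show that the compound would get through a wild-type outer membrane. If you want to pursue direct action, sample at about 5, 15 and 30 minutes alongside viable counts. Dye entry within minutes would favour it, whereas entry well after viability falls would indicate secondary damage.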